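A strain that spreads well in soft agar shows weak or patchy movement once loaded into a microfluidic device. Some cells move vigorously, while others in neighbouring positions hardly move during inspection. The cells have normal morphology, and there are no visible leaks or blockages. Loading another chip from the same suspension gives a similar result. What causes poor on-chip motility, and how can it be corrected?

The likeliest cause is cells or flagella sticking to the device, since vigorous neighbours argue against a chip-wide problem. The suspension may also contain many poor swimmers, because soft agar selects for the best and can hide the rest. In cell-sized traps, healthy swimmers can also alternate between vigorous motion and long slow spells, possibly because the walls hinder flagellar bundling.

First, examine the same suspension in a deep wet mount, away from the glass. Good swimming there implicates the chip or loading, while patchy swimming implicates the culture or handling. On the chip, stuck cells stay rigid or pivot about one point, whereas free nonswimmers jiggle. Follow the same quiet cells for a few minutes, since any that resume vigorous motion are capable swimmers that a brief inspection would miscount.

1. For adhesion, precoat with 0.1% to 1% BSA for 20 to 30 minutes, or include about 0.01% Tween 20 if the strain tolerates it. PLL-PEG on plasma-treated surfaces is a good fallback.
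2. For a poorly motile culture, start from the edge of a soft-agar ring and harvest at a consistent OD. For E. coli, try tryptone broth at 30°C and an OD600 near 0.5.
3. For sheared flagella, use wide-bore tips, gentle spins and slow loading, without vortexing.
4. If movement fades with time, suspect oxygen or energy depletion. Dilute the cells and supply fresh, aerated medium with an energy source.

Try a coated and an uncoated chip side by side. If cells still stall only in the tightest positions, use slightly deeper or wider features so the flagella can turn freely.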